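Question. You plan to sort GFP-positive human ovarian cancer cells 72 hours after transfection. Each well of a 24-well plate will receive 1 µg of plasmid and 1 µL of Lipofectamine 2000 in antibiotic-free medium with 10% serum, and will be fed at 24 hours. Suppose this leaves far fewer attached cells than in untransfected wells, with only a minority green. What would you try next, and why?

Model answer. The customary suspect is antibiotic toxicity during transfection, but this medium contains no antibiotics.

What remains is that the delivery vehicle is itself a stimulus. Cells confronted with foreign material mount stress responses, which can change their condition well before anyone assesses it. When Agrobacterium carries reporter genes into cotton seedlings, it also turns on wound-responsive transcription. Why some strains do this more than others is unknown, but the recipient is clearly no passive container.

Here the vehicle is the lipid-DNA complex, and the sparse wells suggest that the response is lethal. Feeding discards detached cells and hides the evidence, so a usable line could be abandoned as hard to transfect.

Lipofection is known to trigger caspase-dependent apoptosis, and a sensitive line can lose over half its cells by 48 hours. A pan-caspase inhibitor can substantially improve survival and, for unsettled reasons, the green fraction. I would add 100 µM Q-VD-OPh 20 minutes before the complexes and include it in the 24-hour feed. At 48 hours I would wash twice and return to ordinary medium. To judge the benefit, I would run triplicates against matched DMSO, save floating cells for counting at each change, and compare the total number of viable green cells at sorting.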